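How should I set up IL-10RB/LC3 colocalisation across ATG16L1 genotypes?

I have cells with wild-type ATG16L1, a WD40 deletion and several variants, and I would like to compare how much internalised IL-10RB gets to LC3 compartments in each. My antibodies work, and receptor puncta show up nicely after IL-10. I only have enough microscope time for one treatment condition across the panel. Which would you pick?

Colocalisation counts only the vesicles that are with LC3 at the instant of fixation, so it depends on dwell time as much as on delivery. For IL-10RB the encounter appears fleeting, and IL-10 by itself will probably make all your genotypes look equally negative.

Pick bafilomycin A1 followed by IL-10. Try 75–100 nM for one to two hours, then 30 minutes with about 50 ng/ml IL-10 plus drug, and fix for five minutes in methanol at −20°C. Overlap should build up in wild-type cells and stay lower in the deletion, probably because onward traffic and degradation slow.

Don't be put off because bafilomycin inhibits V-ATPase-driven lipidation, another WD40-dependent process. That sensitivity does not extend to every function of the domain.

Report double-positive puncta as a fraction of receptor puncta per cell, with totals alongside, and scale each variant as (variant − deletion)/(wild-type − deletion). Shifting one channel estimates accidental overlap without extra imaging. Published support is slim, so rank variants only if your two controls clearly differ.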